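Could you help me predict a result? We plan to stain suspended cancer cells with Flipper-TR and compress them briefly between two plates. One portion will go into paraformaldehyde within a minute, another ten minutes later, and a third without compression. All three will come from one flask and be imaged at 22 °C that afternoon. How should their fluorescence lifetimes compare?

Most people would first ask whether the groups start with different lipid compositions, but drawing them from one flask takes care of that.

The more interesting detail is that you will measure a living response in dead material. We tend to underrate what remains in such samples, because a detector may need only one small feature to persist. Pharmacologists find this with pigmented rat eyes, which can keep most of a drug through brief formalin fixation, for reasons not established.

Your probe reads lipid packing. Since it responds reversibly and fixed lipids mostly remain mobile, you might predict three equal values and abandon a useful experiment. That would underestimate what survives, possibly because crosslinked proteins hold the packing differences.

Cells stained alive and fixed while still perturbed can retain their longer lifetime. Expect the promptly fixed portion to read highest, perhaps by a tenth, and the ten-minute portion to lie near baseline, although both size and timing rest on one cell line. Give every portion 4% paraformaldehyde for 15 minutes at room temperature and two rinses. Alongside them, fix stained cells in full-strength and half-strength PBS, catching the latter while swollen. They should read higher. If they don't, fix sooner or image live before believing any negative result.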